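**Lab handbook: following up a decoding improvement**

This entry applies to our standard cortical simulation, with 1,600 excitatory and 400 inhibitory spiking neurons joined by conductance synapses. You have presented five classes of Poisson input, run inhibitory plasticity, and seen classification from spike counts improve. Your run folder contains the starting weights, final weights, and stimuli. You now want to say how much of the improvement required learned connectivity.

1. Build an untrained network at the trained balance, because balance alone can supply almost the full gain. Sample the starting weight distribution, multiply inhibition by g_final/g_start, keep the inputs, and disable plasticity. Use g = (G_I × τ_I × |V_rest − V_I|) / (G_E × τ_E × |V_rest − V_E|), with weighted mean peak conductances G, decay times τ, and reversal potentials V_I and V_E. If g barely moved, this control adds little.

2. Compare its evoked rates, spike irregularity, correlations, and leading principal component variance with the trained network's. Adjust g if they differ, since a fair test needs comparable dynamics.

3. Shuffle the trained weights within connection types and repeat those checks. Never treat a collapse as proof that learning the wiring was necessary, because shuffling can strip inhibition from the neurons that need it most.

4. Refit each frozen network's readout, since their codes differ. Report held-out (trained − matched) / (trained − starting), with intervals across seeds. This is the share that balance leaves unexplained.

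5. Repeat with harder inputs, because evidence beyond easy tasks is thin.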